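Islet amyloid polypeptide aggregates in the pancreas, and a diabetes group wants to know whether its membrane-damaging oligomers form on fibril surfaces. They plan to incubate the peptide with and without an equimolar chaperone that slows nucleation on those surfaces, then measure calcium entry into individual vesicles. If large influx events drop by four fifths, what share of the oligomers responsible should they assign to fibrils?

Answering "four fifths" would count any silenced oligomer as one that never formed. At low vesicle occupancy, the event count is S = kNa, where N is oligomer number, a is the active fraction and k is an assay constant. Hence:

S(treated)/S(control) = (ratio of N) × (ratio of a).

Signal tracks formation only if a stays constant. In calcium influx assays of recombinant Aβ42 it does not, because the chaperone Bri2 BRICHOS R221E suppresses strongly permeabilising oligomers that already exist. Similar behaviour with the islet peptide would invalidate the estimate.

To isolate a, start with equal N. Divide an untreated, half-aggregated sample, add equimolar chaperone or buffer, and incubate briefly. Count large and small events separately, including a chaperone-only blank.

If activity holds, reduced formation is likelier, so confirm the route by seeding. If it drops, require agreement among three tests: fitting oligomer and fibril time courses across concentrations with fibril-independent formation allowed, comparing seeded with unseeded reactions, and using an unrelated secondary-nucleation inhibitor.

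A student asks, "Can we trust those with our peptide? What if they conflict?"

No single one is decisive, but their agreement supports an assignment. If they conflict, report that the chaperone reduces permeabilisation and assign no share to fibrils.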